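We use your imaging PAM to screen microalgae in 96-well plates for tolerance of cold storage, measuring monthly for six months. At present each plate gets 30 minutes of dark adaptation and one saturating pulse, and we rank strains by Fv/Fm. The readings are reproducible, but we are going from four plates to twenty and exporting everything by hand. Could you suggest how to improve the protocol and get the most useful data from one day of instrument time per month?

I'd add a rapid light curve, stagger the dark adaptation and check regrowth. Stored algae can keep a reproducible Fv/Fm with no measurable electron transport, so it may misrank strains on its own.

1. Move plates into darkness at 15-minute intervals, giving each 30 minutes at one fixed temperature. Twenty plates then take about five and a half hours.
2. Measure Fv/Fm, then run about nine 20-second light steps, reaching a level that saturates fresh cultures. Calculate relative electron transport as rETR = 0.5 × effective yield × irradiance, and compare the fitted maximum with month zero. Call strains photosynthetically active only where transport is measurable.
3. Include medium blanks and a fresh reference strain, randomise positions across at least three replicates, and keep settings fixed. Flag wells with fluorescence near the blank, since their ratios are unreliable.
4. Transfer a small aliquot into fresh medium each month and follow growth for a week or more on a plate reader, since cells without transport may be dormant. Rank on recovery relative to month zero, and see which fluorescence measure predicts it.
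5. Save one 96-well template and use your software's scripting, if available, to run and export each plate. Name files by plate and date, keep the raw fluorescence values, and merge them with the plate map in R or Python.

Monthly warming may itself alter survival, so leave a few duplicate plates untouched until month six. If time runs short, use fewer light steps but keep the curve.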